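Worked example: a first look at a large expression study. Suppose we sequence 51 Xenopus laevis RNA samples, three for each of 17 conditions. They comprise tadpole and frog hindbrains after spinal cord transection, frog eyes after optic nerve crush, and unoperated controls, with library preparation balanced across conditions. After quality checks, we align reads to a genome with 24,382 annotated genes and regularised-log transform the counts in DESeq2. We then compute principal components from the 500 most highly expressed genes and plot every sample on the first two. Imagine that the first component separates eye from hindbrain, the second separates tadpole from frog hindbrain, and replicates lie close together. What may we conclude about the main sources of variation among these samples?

Principal components rank the directions of variation in the data supplied, so the first consideration is whether 500 genes out of 24,382 give a fair picture. The cutoff is arbitrary, and abundant transcripts are not a random sample. To overturn the reading, though, the omitted genes would have to carry a different pattern strong enough to outrank both tissue and developmental stage. That is unlikely. Eye and hindbrain differ across thousands of genes, and metamorphosis also changes expression broadly. Using 2,000 or 5,000 genes would alter the percentages of variance and might rotate the axes, but the same groups should remain. The genes were also selected without reference to sample labels, so the selection does not build in the separation.

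A related concern is that a few abundant transcripts, such as lens crystallins, opsins or larval and adult globins, could dominate the axes. They may well have large loadings, since their differences remain large even on a log scale. However, the regularised-log transform prevents abundance alone from dominating, and these are real differences between the sampled tissues, accompanied by many others. Balanced library preparation makes a preparation batch an unlikely explanation for either axis.

The straightforward conclusion therefore holds. Among these highly expressed genes, tissue identity is the largest source of variation, and developmental stage within the hindbrain is the next. Variation between replicates is small by comparison along these two axes, which supports consistent sampling and the absence of gross sample swaps between the groups. Injury and time after injury contribute less to this overall picture, but may still affect many genes, particularly less abundant ones or those confined to injured neurons. Those effects should be assessed by comparing injured samples with their controls within each tissue and stage.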